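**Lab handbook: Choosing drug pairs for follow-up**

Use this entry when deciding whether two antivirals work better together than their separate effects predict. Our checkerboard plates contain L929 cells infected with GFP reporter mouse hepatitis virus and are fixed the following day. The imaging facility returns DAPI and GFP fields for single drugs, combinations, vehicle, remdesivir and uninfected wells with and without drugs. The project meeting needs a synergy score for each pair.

1. **Fix at or just before peak GFP.** Locate the peak, usually around 20–24 hours, with a pilot using GFP, brightfield and Annexin V. Dying cells soon lose fluorescence, leaving some syncytia attached but dark.

2. **Keep clumps when segmenting nuclei.** Size filters can otherwise remove the most heavily infected regions.

3. **Threshold GFP against uninfected wells.** This excludes background from the green area.

4. **Find syncytia in DAPI alone.** Merge nearby nuclei with SplitOrMergeObjects and filter by cluster size. Require the cutoffs to capture hand-marked syncytia, including dark ones, and almost nothing in equally dense uninfected wells. This step matters most because GFP gating calls dark syncytia uninfected, probably especially in vehicle wells. Single drugs can then appear inactive while their combination appears synergistic.

5. **Overlay the masks.** Record the dark share of syncytia in each condition, because the size of the bias is not established.

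6. **Report nuclei, GFP area, syncytium count and cluster area per imaged area.** Separate readouts expose cell loss, and cluster area reveals when falling counts reflect merging.

7. **Calculate the fraction of nuclei in either mask.** Count each once so green syncytia are not doubled. Use DAPI area throughout when nuclei cannot be resolved. Validate this score against annotated fields.

8. **Normalise within each plate.** Using control means, percent inhibition is 100 × (vehicle − treated)/(vehicle − uninfected). Apply this to every infection measure so they can be compared.

9. **Review controls and sparse wells.** Remdesivir should suppress GFP and syncytia while sparing cells, and drugs alone should not create clusters. Set aside wells with heavy cell loss, since clustering cannot recover detached cells.

10. **Score the pairs.** With combined-score inhibitions A and B expressed as fractions, Bliss independence predicts A + B − AB. Subtract this from the combination's observed fractional inhibition. Advance pairs with a reproducible positive excess and preserved cell number, since toxicity can also mimic synergy.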